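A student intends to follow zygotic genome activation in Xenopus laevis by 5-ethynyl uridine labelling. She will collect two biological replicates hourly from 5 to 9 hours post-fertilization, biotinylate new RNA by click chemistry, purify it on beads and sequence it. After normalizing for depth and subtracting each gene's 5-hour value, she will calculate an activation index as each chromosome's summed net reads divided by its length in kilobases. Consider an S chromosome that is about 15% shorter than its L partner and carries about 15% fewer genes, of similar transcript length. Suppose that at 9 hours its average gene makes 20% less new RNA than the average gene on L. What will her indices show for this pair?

At 9 hours, the S chromosome's index will be about 0.8 times that of its L partner, or roughly 20% lower, correctly reflecting the lower output of its average gene.

The summed net reads depend on the number of genes and the new RNA made per gene. Transcript lengths are similar, so neither chromosome gains extra reads from longer transcripts. S therefore collects about 0.85 × 0.80 = 0.68 times as many reads as L. Dividing by its relative length gives 0.68 ÷ 0.85 = 0.80.

Dividing by kilobases instead of gene number could mislead, because the index is effectively gene density multiplied by average output per gene. A gene-poor chromosome would look less active even if each of its genes were transcribed just as strongly. That requires the partners to differ in gene density, however, and here S has 15% fewer genes in 15% less DNA. Their densities are equal, so dividing by gene number would give the same ratio.

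Depth normalization scales both chromosomes by the same factor within each library. The 5-hour sample precedes the main wave of genome activation, so subtracting it mainly removes background and leaves the comparison essentially intact.

She should see both indices rise as the genome activates, with S reaching about four-fifths of the L value at 9 hours, give or take the scatter between replicates.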